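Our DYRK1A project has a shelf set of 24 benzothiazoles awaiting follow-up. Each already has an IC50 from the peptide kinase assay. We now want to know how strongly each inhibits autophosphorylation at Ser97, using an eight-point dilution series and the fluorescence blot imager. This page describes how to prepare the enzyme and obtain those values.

Use DYRK1A Y319E expressed in E. coli at 6 °C, because it starts low in p-Ser97 and gains it with ATP. The site normally reacts only during folding, and neither phosphatase-stripped mature kinase nor cold-expressed wild type responds.

1. Verify the plasmid. Glutamate or aspartate at 319 mimics the apparent priming phosphorylation, whereas either at 321 causes aggregation.
2. Run the cold-shock induction for 24 hours with 1 mM IPTG, checking that the culture stays at 6 °C so that Ser97 does not react early.
3. Capture the doubly tagged protein on chilled Strep-Tactin and then glutathione resin. Leave it bound and untreated with phosphatase, as its baseline is already low.
4. Confirm that ATP raises p-Ser97, since that rise is your assay window.
5. Preincubate 0.5 pmol kinase per 100 µl with each benzothiazole at 37 °C. Add 0.1 mg/ml BSA at 30 minutes and 100 µM ATP at 60, then elute for blotting two hours later.
6. Subtract the no-ATP signal throughout, divide by the corrected vehicle signal and fit a four-parameter logistic curve. Include compounds with poor peptide IC50 values, which can greatly understate Ser97 potency.
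7. Check hits against wild type in cells dosed before induction, because the mutant probably only approximates the folding intermediate.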